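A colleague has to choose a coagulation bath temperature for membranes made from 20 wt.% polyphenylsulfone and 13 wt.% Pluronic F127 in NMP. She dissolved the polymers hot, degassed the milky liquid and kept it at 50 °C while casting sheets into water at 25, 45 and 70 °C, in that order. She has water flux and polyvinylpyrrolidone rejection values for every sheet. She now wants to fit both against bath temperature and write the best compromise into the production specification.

The specification should wait until the sheets have been recast. The milky liquid was two-phase and may have kept separating during the session, so differences between baths could partly reflect what was poured each time.

Holding it at 50 °C could never have cleared it. This composition demixes on heating and is two-phase from 20 °C to roughly the boiling point of NMP.

After dissolving and degassing, she should cool the sealed batch, gently remix any layers and chill it to about −16 °C. Overnight is a reasonable guess, as no hold time is established. She should then let it reach 20–25 °C unaided and confirm that it is transparent and free of lumps. Separation restarts slowly, which allows prompt casting with unheated glass and blade. A spare vial will reveal returning haze.

She can then repeat the baths in mixed order and choose the highest flux that meets her rejection requirement. At this loading, hotter water generally raises flux, at best nearly doubling it, and costs roughly five to ten points of rejection. Her own sheets must settle the choice.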